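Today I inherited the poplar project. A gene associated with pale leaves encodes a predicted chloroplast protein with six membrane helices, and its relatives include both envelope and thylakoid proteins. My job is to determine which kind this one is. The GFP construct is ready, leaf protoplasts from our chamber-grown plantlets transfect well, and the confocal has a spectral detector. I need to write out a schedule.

Ordinarily I would leave transfected cells in the dark overnight, but that can produce the wrong compartment. Import carries on while thylakoid delivery may stop, leaving even six helices in the stroma. Insertion probably needs the stronger proton motive force of lit thylakoids, though that is unproven. The evidence covers one overexpressed Arabidopsis protein and its truncations, so I need my own comparison.

First, I will put the plantlets on a reversed cycle of 12 hours light and 12 hours dark. Incubation will then fall in their daytime, which should give more healthy protoplasts.

I will co-transfect the fusion with an inner envelope marker, since weak chlorophyll correlation could mean either envelope or stroma. A parallel sample gets a soluble stromal marker.

The decisive step comes after washing. Each sample, in W5, goes into two plates at 22 °C for 12 hours, one under chamber lights and one wrapped. No best intensity is known, so I will use the plantlets' own.

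I will image about 16 cells per condition, unmix GFP from chlorophyll, and correlate the fusion with both chlorophyll and the envelope marker. Against chlorophyll, stroma should be near zero and thylakoids around 0.7. An envelope protein should correlate weakly with chlorophyll and strongly with its marker.

If light shifts the fusion onto chlorophyll and leaves the stromal marker distinct, the lit cells give my assignment. If both plates agree, either will do. Claiming insertion would still take biochemistry.

Should a batch spend the night only in darkness, I can try five hours of light before imaging, although that remedy is less well supported. Cycloheximide added at illumination would test whether existing protein relocates.

For later truncations, I will use darkness deliberately to score envelope retention versus stromal release, then retest the stromal constructs in light to see which reach the thylakoids.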